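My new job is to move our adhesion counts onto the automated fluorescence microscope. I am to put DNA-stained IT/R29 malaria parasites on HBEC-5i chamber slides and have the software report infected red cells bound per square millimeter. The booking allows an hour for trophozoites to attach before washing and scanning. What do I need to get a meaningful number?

A quick scan could wrongly label IT/R29 nonadherent. This rosetting line barely exceeds background after an hour, whatever does the counting. Starting from rings, with static overnight coculture and a gravity wash, raises binding about eightfold.

Since that outcome varies by laboratory, I'll check both starts here in identical medium, unshaken, with positive and negative controls. I'll wash every slide face down on supports in warm, bicarbonate-free RPMI for 30 minutes, then image ten fields. If rings bind clearly better, I'll build the imaging routine around overnight coculture.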